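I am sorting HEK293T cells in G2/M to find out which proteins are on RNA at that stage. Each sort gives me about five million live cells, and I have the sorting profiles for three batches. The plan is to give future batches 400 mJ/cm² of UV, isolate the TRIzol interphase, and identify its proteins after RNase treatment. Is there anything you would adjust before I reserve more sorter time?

I would swap the irradiation for gentle fixation, because UV leaves most bound protein uncaptured and you have little to spare. Give sorted cells 10 minutes in PBS with 0.1% formaldehyde at room temperature, followed by 5 minutes with 125 mM glycine. Keeping your extraction and digestion, expect substantially more protein. Measure the gain beforehand in unsorted cells, where hnRNP C should appear only after RNase and neither histone H3 nor actin should appear. Stay at this dose, since purity with stronger fixation is unestablished. Spend later sorts on UV confirmation of direct binding for your best hits.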